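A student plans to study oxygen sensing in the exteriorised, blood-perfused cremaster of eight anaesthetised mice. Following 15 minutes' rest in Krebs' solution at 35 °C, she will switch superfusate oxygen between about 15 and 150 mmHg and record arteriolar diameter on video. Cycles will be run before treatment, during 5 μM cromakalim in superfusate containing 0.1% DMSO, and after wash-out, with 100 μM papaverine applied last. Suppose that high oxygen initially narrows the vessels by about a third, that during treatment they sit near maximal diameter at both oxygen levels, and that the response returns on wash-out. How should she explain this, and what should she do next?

Cromakalim opens ATP-sensitive potassium (KATP) channels, hyperpolarising arteriolar smooth muscle and closing voltage-gated calcium channels. The vessels relax, and constrictor signals that rely on depolarisation lose much of their effect.

The solvent also arrives and leaves with the drug, but to explain this result it would have to remove almost all tone and abolish a one-third constriction. At 0.1%, DMSO has little effect on arterioles, so the change can be attributed to cromakalim.

She should conclude that holding KATP channels open reversibly overrides oxygen-induced constriction. Recovery on wash-out shows that the preparation remained responsive, and papaverine establishes the maximal diameter. The result fits oxygen acting by closing these channels, but strong hyperpolarisation would equally suppress a constriction that began elsewhere.

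Next, she should repeat the oxygen cycles with the KATP blocker glibenclamide, confirming that it prevents cromakalim's dilation and that the vessels can still narrow to phenylephrine. Selective loss of the oxygen response would support a role for the channels, whereas a preserved response would show that they are not required.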